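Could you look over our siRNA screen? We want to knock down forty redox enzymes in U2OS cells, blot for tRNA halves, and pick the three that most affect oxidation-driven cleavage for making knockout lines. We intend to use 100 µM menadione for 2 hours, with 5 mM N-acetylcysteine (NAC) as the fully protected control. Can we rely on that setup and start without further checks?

Yes, that treatment induces halves in U2OS cells, and yes, NAC abolishes them. It suits your screen better than peroxide, which gives minimal cleavage, or arsenite, whose cleavage NAC leaves intact.

You still need one preliminary experiment. The pattern isn't uniform across labs, and your shortlist assumes an oxidative mechanism. That mechanism is likely, but NAC could also protect by reacting directly with menadione.

1. Transfect cells with your nontargeting siRNA.
2. Give them vehicle, your menadione dose, 500 µM arsenite or 1 mM peroxide for 2 hours, each with and without NAC.
3. Give further wells menadione and a non-thiol antioxidant. Skip ascorbate, as the combination creates peroxide.
4. Assess viability and probe for 5′ tRNA-Gly-GCC halves.

Poor survival or an unexpected pattern means reworking the exposure and letting those data choose your agent. If only NAC protects, treat your hits as modifiers of menadione-induced cleavage. If both antioxidants protect and the cells stay viable, screen all forty enzymes as planned.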